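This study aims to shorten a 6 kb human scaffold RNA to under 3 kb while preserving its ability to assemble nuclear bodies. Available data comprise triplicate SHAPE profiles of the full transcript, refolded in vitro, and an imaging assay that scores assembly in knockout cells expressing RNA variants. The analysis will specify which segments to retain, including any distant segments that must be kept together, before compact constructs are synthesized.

Deletion boundaries will be set after long-range pairings have been tested. Relying solely on the SHAPE model could remove half of an essential helix, because pairings that require assembly proteins may be missing from the dominant refolded state. Suboptimal sampling and modest parameter shifts are not dependable remedies.

We will therefore generate full-length ensembles with and without SHAPE, leaving pairing distance unrestricted and forcing only independently verified structures. Ten helices will be selected: four common to both ensembles and three exclusive to each, ranked by pairing probability within their category. High reactivity or a competing local helix will not lower the rank of candidates found only without SHAPE. This allocation is provisional, and evidence for the approach is sparse.

Each helix will receive two disruptive mutants and their compensatory combination. For single-mutant activities A and B, relative to wild type, a double mutant clearly above A, B and A × B will justify retaining both strands. Because both ensembles can miss contacts, including pseudoknots, every shortened construct will also be assayed directly.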